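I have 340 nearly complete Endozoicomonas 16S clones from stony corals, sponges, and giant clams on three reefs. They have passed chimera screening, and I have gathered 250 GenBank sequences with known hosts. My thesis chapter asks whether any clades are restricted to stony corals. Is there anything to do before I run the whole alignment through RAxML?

Yes, separate the 16S copy types first. One Endozoicomonas cell can contain divergent copies, which can masquerade as different symbionts even with excellent bootstrap support. From complete genomes, identify recurring blocks of differences between copies of the same strain. Score your clones and the GenBank entries at those positions, then realign and analyze one type at a time. Perhaps a third will lie outside the main type. Add parsimony and Bayesian trees to your RAxML run, since methods can disagree on roughly two-thirds of splits. Call a clade coral-specific only if all three recover it.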